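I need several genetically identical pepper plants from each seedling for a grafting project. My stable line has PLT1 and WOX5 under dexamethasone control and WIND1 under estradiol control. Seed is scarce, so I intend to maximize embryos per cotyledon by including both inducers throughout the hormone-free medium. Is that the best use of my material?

Aim for embryos that mature, even if you get fewer. In tomato, dexamethasone across the plate yields a carpet of arrested globules, whereas delivery from a bead can give whole plants in both tomato and pepper.

Equilibrate 10 µl calcium alginate beads in medium with 10 µM dexamethasone, and position one on each cotyledon's adaxial surface over dexamethasone-free, hormone-free agar. Co-induce WIND1 using 1 µM estradiol. Once embryos develop cotyledons, raise them without inducers. Success rates are not established, so try a few seedlings first and count the rooted plants.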